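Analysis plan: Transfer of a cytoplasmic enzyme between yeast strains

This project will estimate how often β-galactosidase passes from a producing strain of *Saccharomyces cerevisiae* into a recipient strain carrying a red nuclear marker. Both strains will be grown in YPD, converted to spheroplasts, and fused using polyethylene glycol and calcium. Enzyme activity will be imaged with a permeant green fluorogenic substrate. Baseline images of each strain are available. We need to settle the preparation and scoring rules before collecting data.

Spheroplasting would be unnecessary if purified enzyme were being delivered with Xfect, which works comparably in intact yeast. In that setting, effort belongs on buffer and growth phase. Here, transfer occurs by cell fusion, which requires two plasma membranes to touch. Walls keep them apart, so we will retain the standard digestion.

Both strains will be treated with Zymolyase in buffered 1 M sorbitol. We will verify conversion by diluting an aliquot into water and following the loss of turbidity. Osmotic support will continue through washing and imaging.

The primary outcome will be the number of red-marked cells with interior green signal divided by all red-marked cells scored. Recipient-only samples given substrate will set the positive threshold. A mixture handled identically without polyethylene glycol will estimate background from leaked enzyme or dye, and its positive fraction will be subtracted.

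Optical sections will distinguish fused cells from touching neighbors, and lysed cells and unresolved clumps will be excluded. We will report the mean corrected fraction with a confidence interval, treating each independent fusion as one replicate.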